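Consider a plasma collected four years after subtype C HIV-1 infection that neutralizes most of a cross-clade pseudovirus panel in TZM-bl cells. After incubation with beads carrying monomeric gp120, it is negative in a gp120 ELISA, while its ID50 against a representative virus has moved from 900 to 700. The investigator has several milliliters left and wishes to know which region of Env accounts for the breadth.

This result leaves the N332 glycan supersite fully in contention. Up to about half of broad plasmas that depend on it are depleted only weakly by monomers. Trimer preference or different glycans on recombinant protein may be responsible. The negative ELISA establishes only that antibodies binding this preparation have gone.

1. Complete three or four adsorption rounds, separately with gp120 from several neutralized strains. Across the panel, calculate control ID50 divided by treated ID50, and score values above two.

2. After weak depletion, retain N332, the V2 apex, the gp120-gp41 interface and the membrane-proximal external region (MPER). Only the CD4-binding site becomes provisionally unlikely. Strong depletion would not eliminate the apex or interface.

3. Whatever the adsorption shows, test single and double N332-supersite glycan knockouts. This is the decisive step. Double knockouts reveal antibodies that can switch to an adjacent glycan. Divide each parental ID50 by the mutant ID50, and seek losses in more than three backgrounds, preferably from different subtypes.

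4. Concurrently test apex positions 160, 166, 169 and 171, since many apex responses do not need the N160 glycan. Add interface mutants if activity is unexplained. Reduced neutralization of kifunensine-grown pseudovirus implicates glycans without locating them.

5. Verify MPER activity by peptide competition against HIV-1 strains. Verify CD4-binding-site activity by competing neutralization with a resurfaced core, or by blocking adsorption with a non-broad antibody to that site. HIV-2 chimera neutralization and core binding alone often mislead.

6. Assign dominance from the median titer loss and the fraction of viruses affected, considering every assay. Consistent knockout losses take precedence over failed adsorption. Some plasmas remain mixed or undefined.

Reports of depletion-resistant N332 activity vary between laboratories, so compare the two assays for every plasma you map. Because mutations can alter Env conformation, proof of an epitope requires isolated antibodies.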